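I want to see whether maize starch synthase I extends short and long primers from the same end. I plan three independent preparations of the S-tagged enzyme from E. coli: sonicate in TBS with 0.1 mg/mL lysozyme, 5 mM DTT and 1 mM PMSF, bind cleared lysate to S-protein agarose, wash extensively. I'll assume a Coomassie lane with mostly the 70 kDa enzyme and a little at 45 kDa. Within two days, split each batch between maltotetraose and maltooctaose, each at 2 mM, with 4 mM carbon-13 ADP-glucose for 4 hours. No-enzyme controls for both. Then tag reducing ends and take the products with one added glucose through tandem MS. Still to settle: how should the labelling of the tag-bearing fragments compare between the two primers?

The tag marks the reducing end, so glycosidic fragments retaining it have lost residues from the nonreducing end. Starch synthase transfers glucose from ADP-glucose to the acceptor's nonreducing 4-hydroxyl. Primer length should affect binding and yield without changing that chemistry, making the new glucose the first residue lost from the tagged series.

A contaminating E. coli glucanotransferase or hydrolase could rearrange the primers over four hours, which no-enzyme controls would not reveal. To change the reading, however, it would have to move label into internal or reducing positions in a substantial share of the selected products. That is unlikely after affinity capture and extensive washing, and a faint 45 kDa band, plausibly a tagged fragment of the synthase, is little evidence for it.

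Both primers should therefore give the same pattern. Assuming uniformly labelled glucose, the tagged five-residue and nine-residue precursors will each be 6 Da heavier than their unlabelled equivalents. Their tag-bearing fragments, Y1 to Y4 and Y1 to Y8 respectively, will be unlabelled, with a first loss of 168 Da followed by steps of 162 Da. This indicates nonreducing-end extension of both, since reducing-end addition would shift every Y ion by 6 Da.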